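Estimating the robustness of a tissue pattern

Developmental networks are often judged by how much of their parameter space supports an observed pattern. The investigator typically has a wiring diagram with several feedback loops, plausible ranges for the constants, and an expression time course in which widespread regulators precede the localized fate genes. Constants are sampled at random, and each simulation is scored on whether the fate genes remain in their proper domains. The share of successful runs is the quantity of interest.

The natural first attempt is to switch on the fate genes in their domains and set all other variables to zero. This forces the earlier regulators to accumulate while fates are already being decided. In a multistable system, that brief imbalance can select the wrong stable state, and the screen may find only a small share of the successes it otherwise would. Adding slight noise to the zeros leaves the imbalance intact.

Instead, repeat the following for each sampled set.

1. List the species that expression data show to be present beforehand.
2. Isolate their subnetwork in a single cell, with later inputs held at zero.
3. Solve for vanishing derivatives by root finding, using several guesses. Simple integration is unreliable if the subnetwork oscillates.
4. Place the solution in the cells where those species are expressed, and seed the fate genes.

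Species that are truly absent, or whose induction is under test, stay at zero. Because a steady state only approximates early expression and can make the task easier, report the scores from both starts.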